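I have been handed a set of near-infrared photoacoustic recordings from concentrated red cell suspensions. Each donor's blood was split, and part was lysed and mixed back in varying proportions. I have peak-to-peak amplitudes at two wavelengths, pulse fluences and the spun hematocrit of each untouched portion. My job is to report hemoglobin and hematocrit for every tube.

My first thought is that conserved hemoglobin means constant amplitude, but I cannot assume that. In such mixtures, apparent hemoglobin falls about 1% per percent lysed, so it follows intact-cell hematocrit. I will normalize for fluence and gain, unmix into deoxyhemoglobin and oxyhemoglobin, and sum them to get T. With the donor's unlysed value T0 and hematocrit H0, intact hematocrit is H0·T/T0 and lysed fraction is roughly 1 − T/T0. The evidence is thin, so I will calibrate against known mixtures up to 30% lysis. True total hemoglobin needs a separate assay.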